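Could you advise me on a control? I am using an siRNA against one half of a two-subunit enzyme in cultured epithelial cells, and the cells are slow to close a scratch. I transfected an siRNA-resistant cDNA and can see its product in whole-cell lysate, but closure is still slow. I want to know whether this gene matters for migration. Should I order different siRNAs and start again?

Results like yours can arise when the added subunit lacks enough partner to stay soluble and work, even though the partner was never silenced. Your failed rescue therefore does not prove an off-target effect.

Keep the siRNA for now. Beside a non-targeting control, run knockdown with empty vector, resistant cDNA, partner cDNA, and both cDNAs together, matching total DNA. Compare each rescue with both knockdown and control. If only the pair restores closure, that supports a specific, partner-dependent defect. Some subunits do rescue unaided, so let this comparison decide whether yours needs help.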